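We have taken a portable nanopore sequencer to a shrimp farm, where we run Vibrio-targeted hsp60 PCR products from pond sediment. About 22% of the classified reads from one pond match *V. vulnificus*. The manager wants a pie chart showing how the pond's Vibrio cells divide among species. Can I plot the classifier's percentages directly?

Label them as reads, and flag *V. vulnificus* as probably overstated, perhaps twofold. Like *V. cholerae*, it carries hsp60 on both chromosomes, and primers may also favor it. Both influences act before the nanopore.

To chart cells, process an even mixture of counted cells from extraction onward, and calculate each species' efficiency as read share divided by cell share. Divide the pond's shares by these efficiencies and rescale to 100%. Simply halving ignores the other species' biases. Evidence is thin, and your protocol could behave differently, so validate with uneven mixtures.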